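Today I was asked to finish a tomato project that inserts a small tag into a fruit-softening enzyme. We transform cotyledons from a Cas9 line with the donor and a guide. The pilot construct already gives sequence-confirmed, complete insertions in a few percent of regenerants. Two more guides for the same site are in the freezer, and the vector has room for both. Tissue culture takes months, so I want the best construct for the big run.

I will leave those guides in the freezer. With one guide already this effective, more may not improve cutting and could shrink precise yield severalfold, even with plenty of junction-positive shoots. They would be worth trying if targeting were poor. I will keep one cassette and count only correct full-length alleles amplified from outside both arms. The basis is a little Arabidopsis evidence, with mixed findings elsewhere, so before assuming it holds in tomato generally, I should run a three-guide side batch and compare precise counts.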